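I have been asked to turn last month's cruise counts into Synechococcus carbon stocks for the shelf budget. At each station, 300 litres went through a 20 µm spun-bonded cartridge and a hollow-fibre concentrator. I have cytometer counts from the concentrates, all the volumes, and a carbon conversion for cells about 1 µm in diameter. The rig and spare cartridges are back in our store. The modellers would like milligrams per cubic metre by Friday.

Converting directly could leave my stocks low by a third to a half, since fibres retain cells far below their rating, pleated or otherwise. I need recovery first, meaning total cells out divided by total cells in. I'll run replicate cultures through the rig using the cruise cartridge, a 5 µm track-etched membrane and 35 µm pleated polypropylene, then repeat with 300 litres of seawater. Dividing stocks by the cruise cartridge's recovery gives an approximate correction. I expect the 35 µm option to rival the membrane, but evidence is sparse, so my counts will decide what sails next.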